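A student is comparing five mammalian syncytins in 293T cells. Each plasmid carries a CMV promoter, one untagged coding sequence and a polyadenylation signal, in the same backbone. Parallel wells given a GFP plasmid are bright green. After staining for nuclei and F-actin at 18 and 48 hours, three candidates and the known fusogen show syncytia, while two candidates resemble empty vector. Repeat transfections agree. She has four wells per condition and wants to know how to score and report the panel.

The scoring follows from what must happen to produce a syncytium. DNA enters a cell, protein is made, and enough of it reaches the surface to merge that cell with a permissive neighbor. A strong fusogen can have activity to spare, whereas a weak one may barely cross the detection threshold.

It follows that a construct which handicaps expression could erase a weak signal while sparing the positive control. This is a possible, unproven explanation for the limited evidence that a downstream IRES-GFP can hide weak fusogens in visibly green cells. Tags can also disturb abundance or location. Negatives from either design need retesting with the untagged ORF expressed alone.

Here, each transcript already carries just one untagged ORF, and the GFP is in other wells. There is no cassette or tag to remove, so ordinary scoring can proceed without recloning.

1. Establish that the assay worked. The green wells show successful transfection, the known fusogen shows that these cells can fuse, and empty vector defines background.
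2. Count syncytia over equal areas in the stained wells, comparing candidates at the same time point.
3. For each active candidate, measure at least 30 syncytia across the four wells. Since their outlines are irregular, take two measurements of each and calculate diameter as d = (d1 + d2)/2.
4. Compare diameters with a Kruskal-Wallis test followed by Dunn's pairwise tests, and grade activity from size and frequency together.
5. Report three candidates as fusogenic and two as giving no detectable fusion in 293T cells through 48 hours.

The last statement is limited to these conditions because any link in the chain could have failed. If she wants to explain the two negatives, expression and surface delivery are the usual next questions. Her present calls stand.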